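Anything fused to a protein brings its own surface, and can make or break contacts. In nematode nerve cells, the fluorescent tag mNeonGreen collects in nearly immobile dots, probably aggregates, even from one gene copy. These could pass for the location of its carrier. Modest expression, in other words, doesn't make a label neutral.

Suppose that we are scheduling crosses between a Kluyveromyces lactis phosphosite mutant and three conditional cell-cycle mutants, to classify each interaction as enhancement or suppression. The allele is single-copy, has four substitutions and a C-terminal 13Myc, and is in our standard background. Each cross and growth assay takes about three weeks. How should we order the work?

Here Myc is the passenger, and colony growth is the observation it might distort. We can only suspect this in K. lactis. In Saccharomyces, however, net1-6cdk-TEV-9Myc reportedly worsens mitotic exit mutants that untagged net1-6cdk suppresses, for unknown reasons. All three classifications could be wrong.

The nematode tag can be caught by testing it alone. Ours might act only together with the substitutions, so even a tagged wild type is insufficient. Schedule strain construction first.

1. Transfer only the four substitutions to the native locus, leaving no tag or marker.
2. Sequence the whole gene, including its native stop codon.
3. Start the three crosses together, and compare several doubles with single-mutant siblings under conditions spanning each growth limit.
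4. To learn whether Myc matters, compare wild-type and mutant alleles, each with and without it, in the conditional backgrounds.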